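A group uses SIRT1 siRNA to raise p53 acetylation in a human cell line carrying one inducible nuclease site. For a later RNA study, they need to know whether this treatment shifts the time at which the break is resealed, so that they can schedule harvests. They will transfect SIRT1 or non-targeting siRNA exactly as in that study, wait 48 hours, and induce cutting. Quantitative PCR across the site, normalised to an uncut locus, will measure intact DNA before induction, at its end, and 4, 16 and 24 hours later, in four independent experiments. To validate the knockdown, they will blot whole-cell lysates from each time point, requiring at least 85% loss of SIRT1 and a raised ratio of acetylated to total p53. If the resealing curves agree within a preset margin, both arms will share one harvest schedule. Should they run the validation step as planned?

If the two resealing curves agree, I need to be able to tell an effective treatment that leaves timing alone from a transfection that simply failed. Only the first would justify a shared harvest schedule. Loss of SIRT1 protein shows that the siRNA worked, and increased p53 acetylation shows that it produced the change the group uses it for, so both requirements earn their place.

Could SIRT1 seem to disappear while still being in the cell? It can move between compartments and associate with damaged chromatin, which would worry me with a soluble extract. Whole-cell lysates include those pools. The protein could also recover as the siRNA is diluted, but blotting every time point covers the entire period in which resealing is measured.

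The p53 signal can change for reasons besides knockdown. A break may stabilise the protein and promote its acetylation, but dividing by total p53 allows for abundance, and the non-targeting arm undergoes the same induction. Acetyl groups can be removed after harvest, although ordinary prompt lysis under denaturing conditions stops that. Any such loss would most likely weaken the signal and fail a good experiment, and it could not fake an 85% fall in SIRT1.

The remaining SIRT1 might be enough to act normally at a single break. That would matter greatly if the group wanted to claim that repair does not require SIRT1, just as off-target effects would matter if they attributed a delay to it. Their question, however, is whether this particular treatment changes the timing. They will transfect exactly as in the RNA study, so residual enzyme and off-target effects belong to the treatment in both. A knockout, a rescue or a measurement of SIRT1 at the cut site would add work without changing the schedule.

I cannot predict whether the curves will agree, but I am fairly confident that these blots will establish whether the intended treatment was in force while they were measured. They should run the validation as planned.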